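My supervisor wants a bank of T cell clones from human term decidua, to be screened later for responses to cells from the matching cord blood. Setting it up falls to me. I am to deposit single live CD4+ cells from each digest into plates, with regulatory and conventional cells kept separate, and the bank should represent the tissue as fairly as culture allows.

Ordinarily I would seed CD25-high CD127-low cells as Tregs and tidy up the conventional side by rejecting anything with PD-1. Here both choices would leave holes in the bank. Decidual Tregs can be CD127-positive, and PD-1-high cells without FOXP3 look like expanded conventional effectors, possibly the very clones we hope to screen.

So the Treg plates get CD25-high CD26-low cells. The conventional plates get the whole CD25-low/intermediate range, stopping short of the Treg boundary. I can log CD127 and PD-1 by index sorting without selecting on them. Only blood samples will still be gated by CD25/CD127.

Not every lab finds the same benefit, so I need a rehearsal on several donors. After surface staining, I will fix spare cells and use FOXP3 plus Helios to identify Tregs. For the CD26 and CD127 gates alike, I will ask what fraction of the contents are Tregs and what fraction of all Tregs fall inside. Both answers will set my boundaries. Each supposedly regulatory clone will still need identity and suppression testing.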